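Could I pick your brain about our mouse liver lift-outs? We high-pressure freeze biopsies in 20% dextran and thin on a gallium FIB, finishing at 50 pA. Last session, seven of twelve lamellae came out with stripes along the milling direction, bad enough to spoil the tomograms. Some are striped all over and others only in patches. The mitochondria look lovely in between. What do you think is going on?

That's curtaining. My bet is lipid droplets for the patches and a rough or eroded platinum cap for the fully striped lamellae. To tell, follow the stripes back to their origin in your low-magnification TEM images.

- Stripes starting inside the tissue usually trail from droplets, which mill at a different rate from cytoplasm. Choose lean regions by SEM or lipid fluorescence, and keep lamellae short.
- Stripes starting at the leading edge implicate the cap or the surface beneath it. After attachment, give the section's top a thin GIS platinum coat (about 20 seconds), since polishing through a bare top can leave the face grooved even at low current. Polish the leading face at about 1 nA, then recoat it with 1 to 2 µm of GIS platinum. Some should survive the final polish. Results with the top coat vary between labs, so compare a few sections with and without it.
- Stripes starting under surface lumps point to frost. Use fresh, dry nitrogen for transfers and mill off crystals before coating.

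Your 50 pA finish is sensible, but it won't erase deep grooves made earlier. Try 300 pA down to 1.5 µm and 100 pA down to 600 nm, checking by SEM at 2 to 3 kV. If the cap is wearing through, recoat before going below 1 µm.

Should stripes persist, mill from two directions a few degrees apart within the lamella plane, if your stage allows. Otherwise, stop near 250 nm and collect between the curtains, where those lovely mitochondria suggest the tissue is well preserved.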